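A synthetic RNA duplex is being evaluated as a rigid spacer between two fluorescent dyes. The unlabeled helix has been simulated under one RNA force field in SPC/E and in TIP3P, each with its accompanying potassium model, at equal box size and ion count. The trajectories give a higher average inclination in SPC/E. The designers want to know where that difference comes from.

Inclination reflects both solvation and the screening of backbone repulsion. Screening depends on where cations sit, and SPC/E's usual K⁺ gathers more at phosphates and in the major groove, even at equal concentration.

Let b be the inclination in TIP3P with its own ions. Let W be the change from switching water alone, P the change from switching ions alone, and X their interaction. The four possible setups then give:

- TIP3P with its own ions gives I₁ = b.
- TIP3P with SPC/E ions gives I₂ = b + P.
- SPC/E with TIP3P ions gives I₃ = b + W.
- SPC/E with its own ions gives I₄ = b + W + P + X.

The existing gap is W + P + X, so longer runs cannot isolate W. Simulate the middle two as controls, omitting two pairs per end from every average. The mean ion effect is [(I₂ − I₁) + (I₄ − I₃)]/2, and subtracting it from I₄ − I₁ leaves the mean water effect. Report X = (I₄ − I₃) − (I₂ − I₁) if it exceeds replicate noise.

Ions probably dominate, though support is sparse. Verify this by checking that K⁺ counts within about 3.5 Å of RNA follow the ion set together with inclination.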